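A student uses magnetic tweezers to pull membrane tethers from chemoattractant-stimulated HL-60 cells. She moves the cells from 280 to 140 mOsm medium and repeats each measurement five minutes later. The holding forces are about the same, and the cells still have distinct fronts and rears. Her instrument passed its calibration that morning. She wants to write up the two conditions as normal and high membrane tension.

**Does halving osmolarity justify her labels?**

No. These cells can buffer moderate shocks, so tension does not scale with dilution. Steady force and polarity both suggest buffering.

**What should she try next?**

She should test several steps toward 70 mOsm at fixed chemoattractant concentration, measuring each cell before and afterward. Around 70, force should climb and polarity collapse.

**Which condition earns the label "high tension"?**

The gentlest one that reliably increases force does. She must find it herself, since the threshold is unknown and laboratories report mixed outcomes.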